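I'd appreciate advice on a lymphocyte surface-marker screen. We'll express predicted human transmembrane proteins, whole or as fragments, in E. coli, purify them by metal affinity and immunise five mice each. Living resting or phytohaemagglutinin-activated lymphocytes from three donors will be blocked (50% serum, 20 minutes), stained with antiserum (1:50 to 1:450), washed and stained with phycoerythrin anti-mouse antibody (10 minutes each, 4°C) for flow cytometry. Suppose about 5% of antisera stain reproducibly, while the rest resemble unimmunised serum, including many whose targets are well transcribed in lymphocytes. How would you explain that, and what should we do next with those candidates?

Your mice will see bacterial protein, but your assay asks their antibodies to bind native protein on living cells. Human membrane proteins made in E. coli are often insoluble or misfolded, lack glycans and frequently have incorrect disulfides. Much of the response will therefore target linear epitopes that are buried, shaped differently or covered by sugar on a lymphocyte. Antibodies to cytoplasmic segments cannot reach their targets at all.

This is large enough to change the interpretation. It can affect much of the library, and five mice or three donors won't rescue it, because each repeat shares the same mismatch. Some negatives will be real, since transcripts don't guarantee protein and many transmembrane proteins stay in internal membranes. However, a substantial number are likely to be false, and this screen cannot tell you which. The 5% is your detection yield and probably underestimates the fraction on the surface.

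Keep the well-transcribed negatives as unresolved. Confirm a titre against the immunogen, then test each serum on living human cells transfected with the full-length target, using an extracellular tag to verify surface delivery. If the tag stains and the serum doesn't, the lymphocyte result is uninformative, and you should reimmunise with a mammalian-expressed ectodomain, DNA or transfected cells. If both stain, the lymphocyte negative becomes credible. Surface biotinylation with mass spectrometry can help prioritise candidates independently. Meanwhile, advance the positives, confirming specificity by transfection or knockout.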